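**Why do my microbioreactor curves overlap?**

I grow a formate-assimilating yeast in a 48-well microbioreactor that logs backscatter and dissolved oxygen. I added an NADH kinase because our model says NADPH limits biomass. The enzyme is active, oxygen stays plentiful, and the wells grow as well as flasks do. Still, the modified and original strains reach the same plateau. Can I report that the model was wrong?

**Best answer**

Not yet. Backscatter shows only the net outcome. Formate hinders complex IV, and additional NADPH may generate enough extra oxidative damage to consume the gain.

Lay out both strains with and without 10 mg/L butylated hydroxytoluene, matching acetone throughout and using three or more independent clones. Lower the dose if it inhibits the original strain. Add carbon-free wells and transfer repeatedly to exclude growth on reserves.

Convert the plateaus to biomass, then divide the modified/original ratio with scavenger by the same ratio without it. Put a confidence interval on the logarithm. You have a hidden benefit only if that quotient exceeds one and the protected modified strain outgrows the protected original.

This effect varies among labs and may not apply to your yeast, so check reactive oxygen species offline with 20 µM dichlorofluorescin diacetate for 30 minutes, normalized to density. If the signal stays high despite treatment, you have no verdict. If growth is rescued, confirm with another kind of protection, keep the kinase and try adding cytosolic superoxide dismutase. Recheck that combination too.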